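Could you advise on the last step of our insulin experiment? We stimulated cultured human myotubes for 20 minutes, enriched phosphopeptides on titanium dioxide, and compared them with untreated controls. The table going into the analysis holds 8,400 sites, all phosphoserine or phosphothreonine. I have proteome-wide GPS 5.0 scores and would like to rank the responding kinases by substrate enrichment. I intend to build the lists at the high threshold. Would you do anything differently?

Use the high threshold as you intend, which for your kinases is a 2% false-positive rate.

Tightening GPS 5.0 causes trouble with its tyrosine kinase models. Their substrate lists become more similar at strict settings, even between distant relatives, possibly because their best scores fall on the same well-studied sites. Your table contains only serine and threonine sites, so those models play no part. For human serine/threonine kinases in GPS, a stricter cutoff reduces overlap in the ordinary way.

Filter the predictions at 2% and match them to your quantified sites, making sure both use the same protein sequences and residue numbering. Confirm that enough sites retain an assignment to support the analysis. Then test each kinase's list for enrichment among the insulin-responsive sites, with all 8,400 as the background, and correct for multiple testing.

When you write up the ranking, report kinases with largely identical lists together, as may be necessary for close paralogs. Follow up the leading predictions with an independent readout, such as an immunoblot for an established substrate.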